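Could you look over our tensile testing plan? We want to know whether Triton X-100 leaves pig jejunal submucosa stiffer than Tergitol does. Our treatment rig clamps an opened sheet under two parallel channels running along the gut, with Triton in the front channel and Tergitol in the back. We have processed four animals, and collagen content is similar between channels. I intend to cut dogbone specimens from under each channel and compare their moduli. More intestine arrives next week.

Change the allocation first. Smooth and wrinkled regions run alongside each other in this tissue, so your channels may be treating different materials despite similar collagen. Triton can stiffen smooth tissue severalfold lengthwise while barely affecting wrinkled tissue. Your existing specimens therefore cannot rank the detergents.

Next week, photograph and separate the regions, then randomize pieces of each between channels. Calculate Triton minus Tergitol within each animal, region and loading direction, and report means with confidence intervals across animals. Evidence for the regional effect is limited, so also compare regions under each detergent.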